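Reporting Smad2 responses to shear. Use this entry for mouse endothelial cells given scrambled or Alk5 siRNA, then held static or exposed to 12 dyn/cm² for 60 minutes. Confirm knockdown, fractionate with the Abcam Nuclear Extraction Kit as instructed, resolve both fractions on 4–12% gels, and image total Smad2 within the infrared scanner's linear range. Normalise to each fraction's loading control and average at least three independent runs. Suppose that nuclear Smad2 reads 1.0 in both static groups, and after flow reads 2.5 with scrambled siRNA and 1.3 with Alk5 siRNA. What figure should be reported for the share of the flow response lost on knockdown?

Let's start with what counts as the flow response, which is the rise above the static level. With scrambled siRNA we go from 1.0 to 2.5, a rise of 1.5. With Alk5 siRNA we go from 1.0 to 1.3, a rise of 0.3. Comparing 1.3 directly with 2.5 would give a 48% drop, but that includes baseline Smad2 that was nuclear before flow began.

Now we should ask whether fractionation could distort those rises. Much of resting Smad2 is cytoplasmic, so some carryover could inflate the nuclear signal. If it adds a similar amount to every sample, it disappears when we subtract static from flow. Likewise, if broken nuclei lose a similar proportion of their Smad2 throughout, both rises shrink together and their ratio holds. Either problem could alter the apparent distribution between compartments while barely touching the share we want.

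What would matter is an error that depends on both flow and knockdown. For the true loss to be only half, for example, the knockdown flow sample would need to be 1.75, so we would have to lose about a quarter of its normalised signal selectively, run after run. These are the same cells going through the same extraction, with matching static readings, and we have no particular reason to expect an hour of physiological shear to make only Alk5-depleted nuclei leak. Since both fractions are already on the gels, looking for each compartment's loading control in the other would readily show gross mixing.

We should report that Alk5 knockdown removed about 80% of the flow-induced increase in nuclear Smad2 at 60 minutes, calculated as (1.5 − 0.3)/1.5. The remaining 20% need not be independent of Alk5, because siRNA usually leaves some receptor behind.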